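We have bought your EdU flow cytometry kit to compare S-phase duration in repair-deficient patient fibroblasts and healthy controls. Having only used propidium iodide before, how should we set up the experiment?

Use a time course, because a single EdU pulse gives the percentage of cells in S phase but not its duration. I'd use a pulse-chase with a DNA stain, ideally on three patient and three control lines at similar passage, in three independent runs.

Seed one 6 cm dish per time point two days ahead, aiming for 40 to 60% confluence, since contact inhibition suppresses cycling. Give 10 µM EdU for 30 minutes, wash twice with warm medium, and harvest at 0, 2, 4, 6, 8, 10 and 12 hours. Pilot 2, 5 and 10 µM first and use the lowest dose giving clear separation, because EdU itself can slow repair-deficient cells.

Trypsinise, then fix, permeabilise and click according to the kit instructions, using fresh reaction mix within 15 minutes. Stain DNA last. Your usual propidium iodide with RNase pairs well with a far-red azide, while DAPI avoids most overlap with green dyes. Include a no-EdU sample taken through the click reaction, plus single-stain controls. Collect at least 20,000 singlets at low speed, with DNA on a linear axis and EdU on a log axis.

At time zero, you should see an EdU-positive horseshoe above G1 and G2. During the chase, plot the fraction of labelled cells still between 2C and 4C, and extrapolate its decline to zero to estimate S-phase duration. Halve the count of labelled cells that have returned to G1, since they have divided. Expect roughly 8 to 10 hours in controls, and extend the chase if patient cells lag. Labelled cells lingering at 4C suggest a G2 delay, which should be scored separately.

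If EdU toxicity or G2 arrest muddies the result, give EdU followed two hours later by BrdU. Duration is approximately two hours multiplied by the ratio of all BrdU-positive cells to EdU-only cells. This needs DNA denaturation and an antibody that ignores EdU, such as MoBU-1.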